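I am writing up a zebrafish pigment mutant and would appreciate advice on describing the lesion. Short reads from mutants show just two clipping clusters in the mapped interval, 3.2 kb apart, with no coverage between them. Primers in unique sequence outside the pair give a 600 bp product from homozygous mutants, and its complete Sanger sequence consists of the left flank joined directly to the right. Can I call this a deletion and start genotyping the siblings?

Yes. Clipping can point to the wrong place when reads from sequence absent from the reference collect on a similar repeat at an undisturbed site. Your amplicon, however, reads through from one unique flank to the other, accounts for both clusters and contains nothing new.

Report a 3.2 kb deletion, taking its coordinates from the Sanger junction. Genotype siblings with the two flanking primers plus one inside the deleted segment, positioned to give a distinguishable wild-type band. Run a known heterozygote alongside them, then check that genotype segregates with pigmentation.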